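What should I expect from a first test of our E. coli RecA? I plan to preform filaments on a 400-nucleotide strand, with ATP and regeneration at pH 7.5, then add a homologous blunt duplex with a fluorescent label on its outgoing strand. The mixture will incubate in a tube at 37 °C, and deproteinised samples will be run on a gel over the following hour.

A short partner with no unpaired ends can be hard for another strand to enter. When it is anchored to a surface in a force-free tethered particle assay, RecA exchange is almost absent at pH 7.5. Complementary tails of 35–40 nucleotides rescue it there, probably by easing invasion.

That poor performance belongs to the immobilised assay, though. Your molecules will react free in a tube, and blunt duplexes are established substrates in bulk. Keep your duplex and buffer as they are. With active protein, expect the label to move over time from the duplex band into displaced single strand, with little change in the usual lane without RecA. Read the yield from your gel, since tethering percentages don't predict it.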